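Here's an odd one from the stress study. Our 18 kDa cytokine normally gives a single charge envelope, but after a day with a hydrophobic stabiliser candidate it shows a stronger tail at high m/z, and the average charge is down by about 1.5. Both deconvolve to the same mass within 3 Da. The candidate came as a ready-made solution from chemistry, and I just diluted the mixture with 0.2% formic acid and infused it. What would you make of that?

I'd suspect the solvent that the candidate came in. A hydrophobic compound from chemistry is probably in DMSO, which can lower the average charge and produce that tail. A few percent or less can do this to a protein that stays folded, and roughly 5 to 15% can do it in a heated source even after acid unfolding. The effect varies between setups, so it needs a vehicle control. The matching mass argues against a covalent adduct, though it cannot exclude deamidation or disulfide changes.

Ask chemistry for the solvent, concentration and salt form, and work out the solvent percentage you sprayed. Then compare protein alone, protein with matched vehicle and protein with candidate, both freshly mixed and after a day, at the same final pH and source settings. Flush between runs, since DMSO lingers. If fresh vehicle reproduces the shift, you have your answer. An immediate shift only with the candidate suggests charge stripping by the compound or an additive, especially if it is basic. Desalting all the samples before infusion should remove either effect, and C4 LC-MS is the fallback if the compound sticks.

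A shift that takes a day to develop and survives cleanup would make a real protein change more plausible, with aggregation the first thing to check. Look for peaks between the monomer charge states, which indicate dimer, widen the deconvolution range to about 60 kDa, and run size-exclusion chromatography and a nonreducing gel.

I wouldn't count this as stabilisation yet, because formic acid disrupts most folds and weak complexes. Monomer recovery after stress and a melting temperature in formulation buffer, both against vehicle, will tell you whether the candidate helps.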